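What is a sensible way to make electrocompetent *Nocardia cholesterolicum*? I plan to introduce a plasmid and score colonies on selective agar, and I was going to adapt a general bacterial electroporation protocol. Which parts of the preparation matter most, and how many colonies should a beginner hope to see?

Each colony comes from a cell that took up DNA, survived the pulse and grew under selection, so your count reflects how the cells were prepared. General protocols keep them ice-cold throughout. For fresh cells of strain NRRL 5767, that gives very few transformants, while washing at room temperature gives many more. This doesn't come from a paired comparison, so other preparation details could share the credit.

Grow 100 mL in brain heart infusion with 1% glycine and 0.25% Tween 80 to an OD600 near 1.2. Spin for 10 minutes at 2,400 × g and 15 °C. **Use room-temperature liquid for all four washes:** three in deionized water, then one in 10% glycerol. Take the pellet up in 0.75 mL of 10% glycerol, put it on ice and use it straight away.

Hope for tens of colonies from several micrograms of plasmid. People also find fewer clumps this way, although a link to yield is only a guess. Start with these washes, and rate each batch by its PCR-positive colonies.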